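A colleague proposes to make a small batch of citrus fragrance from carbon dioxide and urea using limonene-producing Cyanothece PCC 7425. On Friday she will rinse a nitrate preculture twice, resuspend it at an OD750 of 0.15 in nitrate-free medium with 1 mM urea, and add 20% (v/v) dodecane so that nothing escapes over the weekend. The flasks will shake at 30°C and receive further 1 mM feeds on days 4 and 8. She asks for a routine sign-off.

The washing and feeding can stand. Her small portions stay below 2 mM, above which a single helping of urea shortens the healthy life of the culture and reduces its biomass.

Friday's dodecane should move. Wanting to catch the weekend's vapour is reasonable, and on nitrate it would be the right call, since the strain grows nearly as well there with the layer as without it. Freshly diluted into urea, however, it grows worse under dodecane and yields less limonene. She will collect more overall by leaving the first three days untrapped.

She should also size the batch realistically. The later addition repairs only part of the loss, and about half of a nitrate culture's output is the upper end of what to expect. To obtain the same amount of fragrance, she should plan on at least roughly twice the culture volume, and track her success by limonene recovered per litre.

The plan is approved with one change to the procedure: start the flasks without solvent on Friday, and add the dodecane at the same hour on Monday.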